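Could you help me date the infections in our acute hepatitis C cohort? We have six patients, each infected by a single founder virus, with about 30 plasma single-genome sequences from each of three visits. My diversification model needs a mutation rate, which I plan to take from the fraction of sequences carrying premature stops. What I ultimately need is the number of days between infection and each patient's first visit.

Settle the rate first, because an inflated one makes infections look too recent. Stop-bearing genomes can persist, so a patient's matching stops usually descend from one mutation.

Check for APOBEC3 editing, which creates matches independently. If present, analyse its target sites separately, merging only repeats with evidence of shared ancestry. Elsewhere, combine all three visits and count each distinct stop once per patient. Multiply the total by three and divide by the possible stop-creating substitutions summed over every sequence, duplicates included. Carry that rate and its Poisson interval into your dating model.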